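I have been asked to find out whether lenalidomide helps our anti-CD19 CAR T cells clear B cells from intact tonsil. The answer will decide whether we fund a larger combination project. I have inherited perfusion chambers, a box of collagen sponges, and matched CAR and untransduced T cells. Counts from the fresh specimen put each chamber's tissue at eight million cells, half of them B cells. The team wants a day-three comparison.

My endpoint is B cell disappearance, so I first need the B cells to stay put. Between sponges, lymphocytes would wash into the medium and viability would suffer, which could bury a drug effect.

I'll therefore cast four 3 mm cubes in 300 µL of 0.5% agarose at 40 °C and omit the sponges. Each set gel goes between the adaptors with 10 mL of medium, cycling 3 mL at 1 mL/min with five-second pauses.

At 24 hours I'll add four million CFSE-labeled T cells to the medium for a 1:1 ratio. I needn't unwrap the tissue. The pores sound too small, but CAR T cells still arrive in low numbers and deplete B cells over the next 48 hours.

I need CAR and untransduced arms, each with and without drug, so I can compare live B cell depletion within each pair. Sections will confirm entry, since flow also counts surface passengers. Support for this mount is thin, so I'll check retention myself as tissue cells divided by tissue plus medium cells.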